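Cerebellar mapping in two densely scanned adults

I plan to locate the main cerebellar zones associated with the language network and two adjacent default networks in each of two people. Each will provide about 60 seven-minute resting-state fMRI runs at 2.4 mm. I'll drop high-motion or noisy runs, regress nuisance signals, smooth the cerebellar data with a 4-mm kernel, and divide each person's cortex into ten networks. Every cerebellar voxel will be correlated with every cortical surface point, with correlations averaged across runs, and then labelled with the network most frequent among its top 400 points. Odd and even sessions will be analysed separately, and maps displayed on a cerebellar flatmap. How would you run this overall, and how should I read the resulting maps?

If these maps were wrong despite agreement between odd and even sessions, the likeliest hidden step would be the forced label, since a mixed or poorly matched voxel can pick the same winner every time. Inventing whole zones, however, would require near-ties or poor matches across centimetres of tissue. With about seven hours of data per person, individually defined networks and only 4-mm smoothing, ambiguity should mainly affect borders and small islands.

Signal spilling across the tentorium would also replicate. It reaches only a few millimetres and comes largely from ventral occipital and temporal cortex, so it is unlikely to create the main language and default zones in posterior Crus I and II.

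The plan can proceed as described. After alignment and cerebellar coverage have been checked, the three networks should be identified in each person's cortex, Fisher-transformed correlations averaged across runs, and labels assigned in the volume before projection to the flatmap. Keeping each voxel's winning share, runner-up and correlation strength shows where labels are secure, and seeding the centre of each zone should reproduce the corresponding distributed cortical network. The expected result is neighbouring zones around Crus I and II, with language stronger on the right and probably further default territory in lobule IX. Large zones found in both halves can be read as that person's regions of preferential coupling, without implying exclusive connections. Thin strips and exact borders deserve less weight, and apparent adjacency should be confirmed in the volume because flattening distorts distances.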